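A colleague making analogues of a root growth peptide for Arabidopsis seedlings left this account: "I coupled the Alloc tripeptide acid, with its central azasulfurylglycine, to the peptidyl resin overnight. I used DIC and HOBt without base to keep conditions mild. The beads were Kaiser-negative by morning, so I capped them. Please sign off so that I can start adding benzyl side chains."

**Review:** I cannot approve this on bead color. With hydrogen on its sulfonyl-bound hydrazide nitrogen, the activated fragment can fall apart and acylate the resin with just its N-terminal residue. The amines are consumed either way, yet most chains could be two residues short. Leaving out base offers no security, since DIC alone can cyclize such fragments to a sulfahydantoin.

Please cleave a few beads for LC-MS. The shortened peptide still bears Alloc and falls below the expected mass by 94 Da plus the fragment's C-terminal residue mass. This behavior is known from a single peptide family, so your proportion may differ.

If that peak is substantial, restart from the Alloc tripeptide tert-butyl ester. Block the nitrogen using Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature. Purify, then treat with 1:1 TFA/dichloromethane for 1.5 hours. Repeat your coupling on fresh resin and cap. Two 30-minute treatments with 20% piperidine in DMF will then expose the nitrogen for benzylation.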